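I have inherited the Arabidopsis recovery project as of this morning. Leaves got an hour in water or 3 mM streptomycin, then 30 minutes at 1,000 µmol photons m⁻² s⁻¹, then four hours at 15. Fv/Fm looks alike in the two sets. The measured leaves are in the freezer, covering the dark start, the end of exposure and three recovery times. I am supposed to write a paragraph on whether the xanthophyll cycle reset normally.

I should put both sets of frozen leaves through the HPLC before writing anything. It would be easy to argue that the epoxidase is made in the cytosol, the photoinhibition is equal, and so the pigments must agree. But streptomycin can hold zeaxanthin up in leaves after just this sort of mild exposure, with no sign in Fv/Fm. Epoxidation may be responding to stalled photosystem II repair, however little extra damage shows.

For each leaf I'll turn zeaxanthin, antheraxanthin and violaxanthin into a de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). First I'll check that the sets peak at similar values. If the treated set then comes down more slowly, I'll read that as reduced epoxidation.

The gap could be only ten points or so, and support for it is still thin. I'll use the scatter among these leaves to decide whether I need more. If I find no gap, I should check uptake by seeing whether the same infiltration prevents Fv/Fm recovery after severe stress. I won't claim the enzyme is degraded without blots of total leaf extracts.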